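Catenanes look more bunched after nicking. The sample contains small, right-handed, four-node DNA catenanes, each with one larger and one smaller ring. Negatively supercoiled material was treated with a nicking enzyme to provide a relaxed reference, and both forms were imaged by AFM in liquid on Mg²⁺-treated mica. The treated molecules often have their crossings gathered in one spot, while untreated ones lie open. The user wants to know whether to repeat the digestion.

This appearance is compatible with successful nicking. The surface removes most plectonemic crossings, leaving the link to govern shape. Right-handed linking encourages a positive fold in the larger ring, and nicking releases the negative supercoiling that opposed it. Further digestion is therefore unlikely to open the molecules.

Verify nicking by electrophoresis, and scan supercoiled and nicked unlinked plasmids under identical conditions. If nicking is complete and few plectonemes survive, accept the sample and count its clusters. This explanation is untested for left-handed links, much larger rings and stickier surfaces.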